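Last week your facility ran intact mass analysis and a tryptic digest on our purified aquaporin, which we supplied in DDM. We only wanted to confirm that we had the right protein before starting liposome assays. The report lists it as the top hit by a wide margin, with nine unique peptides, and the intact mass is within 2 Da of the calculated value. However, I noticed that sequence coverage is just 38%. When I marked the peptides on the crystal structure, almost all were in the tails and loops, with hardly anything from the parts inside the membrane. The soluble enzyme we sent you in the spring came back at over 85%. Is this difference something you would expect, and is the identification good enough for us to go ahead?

Yes, that difference is expected, and you can go ahead. Nine unique peptides and a clear top hit give a confident identification, and an intact mass within 2 Da independently supports your having the full-length protein.

Coverage of 38% is normal for an aquaporin. Trypsin cuts after lysine and arginine, which are common in tails and loops but scarce within the membrane. The helices therefore end up in long, hydrophobic peptides that are easily lost during preparation and often elute or ionize poorly. Your soluble enzyme would have had accessible sites throughout, hence its higher coverage. The unseen regions are still accounted for in the intact mass.

There is no need for more mass spectrometry. If you ever need to verify a particular residue within a helix, ask for a chymotrypsin or pepsin digest.

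Identity doesn't establish activity, so for the liposome work I would do the following:

1. Check for a single, symmetrical tetramer peak by size exclusion, if you haven't already.
2. Start at a lipid to protein ratio of about 100:1 by weight, and remove the DDM thoroughly with Bio-Beads, since it dialyzes poorly and residual detergent makes vesicles leaky.
3. Prepare protein-free liposomes in parallel with the same detergent treatment, and compare vesicle sizes, because size affects the shrinkage rate.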